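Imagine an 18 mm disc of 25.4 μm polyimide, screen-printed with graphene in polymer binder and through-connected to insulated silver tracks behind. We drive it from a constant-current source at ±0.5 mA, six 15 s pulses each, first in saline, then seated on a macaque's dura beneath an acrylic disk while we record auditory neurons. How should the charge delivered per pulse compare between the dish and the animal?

Charge is current multiplied by time, so each pulse carries 0.5 mA × 15 s, or 7.5 mC. Dura presents a higher impedance than saline, but our source raises its voltage to hold the current, provided it stays within its compliance limit.

We might wonder whether bending the disc during placement could crack or lift the print enough to reach that limit. Even around a 5 mm radius, a foil this thin has a surface strain of only roughly 0.25%, which graphene in a polymer binder should tolerate, and the brain's curvature is much gentler. With about 2.5 cm² of contact, we expect a load of roughly a few kilohms at most, needing a few volts including electrode polarisation. Even a modest 10 V source could drive something approaching 20 kΩ. We would need a nearly complete break to lose current, while minor cracks would only raise the voltage slightly.

We should therefore deliver the same charge in the dish and the animal: 7.5 mC per pulse, with its sign set by the polarity.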